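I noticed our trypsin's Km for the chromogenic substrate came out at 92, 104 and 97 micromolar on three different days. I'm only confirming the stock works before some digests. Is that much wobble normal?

Yes, that's normal. Your values average about 98 µM with a coefficient of variation of 6%, and 10 to 20% between days is common for Km. Go ahead with the digests, with two things in mind:

- Km doesn't tell you how much enzyme is active, because a half-dead stock gives the same value. Glance at Vmax per amount of trypsin in the same runs, and if it's steady and near what you expect, the stock is fine.
- Trypsin digests itself at neutral pH, so keep single-use aliquots frozen in 1 mM HCl or 50 mM acetic acid, and dilute into digestion buffer just before use.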